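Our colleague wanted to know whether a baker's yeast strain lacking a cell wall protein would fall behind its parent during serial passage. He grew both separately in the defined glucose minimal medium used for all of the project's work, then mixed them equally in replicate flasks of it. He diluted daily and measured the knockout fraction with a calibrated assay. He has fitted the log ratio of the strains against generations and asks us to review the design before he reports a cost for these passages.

Competing two lines in one routine medium is the standard approach, and its weakness is that the answer may not carry over to other conditions. In malaria parasite culture, for instance, AlbuMAX stands in for human serum and can mask most of the cost of deleting an invasion ligand. Such work calls for both supplements in parallel, with the lines adapted to each beforehand.

Here, however, the defined medium is the one used throughout the project, and the question concerns passage in that same medium. It contains no serum substitute and represents no other environment. His single-medium design is therefore right, and his separate precultures have already allowed both strains to adjust.

He should finish as planned. With p as the knockout fraction, he fits ln[p/(1−p)] against generations for each flask, using only quantifiable readings, and takes the negative slope as the cost. He can then report the mean and its standard error across flasks as the cost per generation in glucose minimal medium.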